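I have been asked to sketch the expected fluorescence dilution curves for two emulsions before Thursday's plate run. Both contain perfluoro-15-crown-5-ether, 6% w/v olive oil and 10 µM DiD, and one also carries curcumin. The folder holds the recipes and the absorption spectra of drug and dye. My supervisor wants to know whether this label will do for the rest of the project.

A quick sketch would put the two curves on top of each other, when the curcumin curve should lie lower. The spectra are over 200 nm apart, yet curcumin reduces DiD's signal when they share these droplets. Spectra cannot tell me what happens in an oil layer where local concentrations may be about ten times nominal. For the close homologue DiR, I would draw nearly overlapping curves.

Those expectations rest on very few formulations, so I won't put a number on the gap until I measure it. I'll confirm that our pair had identical cosolvent and processing, then make a matching DiR pair. After resuspension, I'll plate triplicates from neat to 1:16 in twofold water steps, holding gain fixed and reading DiD at 644/665 nm and DiR at 750/780 nm.

At each step I need (loaded − blank)/(drug-free − blank). Straight lines won't reassure me, since intact droplets carry their interference through dilution. I'll recommend DiR if its ratio is 1 within independent batch variation. Keeping a dimmed DiD would mean calibrating both emulsions separately.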